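An electrophysiologist would naturally assume that a neuron with a low locking score ignores a rhythmic stimulus. Yet a cell firing at two opposite points in each cycle can score near zero, because the calculation sets one group of spikes against the other. Any summary of parts that behave differently can hide a strong response.

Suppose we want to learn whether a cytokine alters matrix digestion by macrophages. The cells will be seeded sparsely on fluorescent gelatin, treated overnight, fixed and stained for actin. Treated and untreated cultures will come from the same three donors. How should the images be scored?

The two groups of spikes correspond to digestion beneath cells and digestion between them. These needn't cancel, but a stable one would dilute a changing one, making the cytokine seem feeble. Nor will a mathematical transformation help here, since the parts must be sorted by position.

In melanoma cultures, distant degradation can change much more than local degradation, probably through vesicle-borne protease. In macrophages this is a suspicion to test. Draw cell masks, and count underlying spots per degrading cell separately from outside spots per cell-free area. If outside counts don't exceed those on a coverslip incubated without cells, the underlying counts suffice. Otherwise, report both, and track live macrophages on identical gelatin to assess whether footprints could explain any difference.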